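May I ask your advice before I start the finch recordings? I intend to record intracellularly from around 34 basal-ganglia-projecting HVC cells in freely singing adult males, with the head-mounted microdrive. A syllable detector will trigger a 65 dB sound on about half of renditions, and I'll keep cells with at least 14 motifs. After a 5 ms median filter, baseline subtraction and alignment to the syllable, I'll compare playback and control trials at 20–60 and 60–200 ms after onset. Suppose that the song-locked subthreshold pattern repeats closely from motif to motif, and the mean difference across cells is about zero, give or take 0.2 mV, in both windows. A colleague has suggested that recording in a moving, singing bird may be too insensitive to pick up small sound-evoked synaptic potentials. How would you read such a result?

Your colleague's concern is best judged by following a sound-evoked signal from the speaker to your final average. The sound first competes with the bird's own song, but 65 dB at the bird should be audible, particularly over quieter song elements. If the signal is then gated out before reaching these cells, that is part of the biology you are measuring.

Any synaptic potential that does arrive must reach the electrode and survive movement noise. Here your repeatable subthreshold pattern is strong evidence, because it shows that the same electrode resolves synaptic activity in the same singing bird. Movement unrelated to playback widens the error without systematically erasing a response. As a rough illustration, 2 mV of trial variability with seven trials per condition gives a standard error near 1.1 mV per cell, or 0.2 mV across 34 cells. Your observed precision already includes that noise, so a shared response of around 1 mV would be obvious. A 5 ms median filter removes spikes while preserving potentials lasting tens of milliseconds, and a baseline taken before sound onset won't subtract the response.

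The last place to lose a signal is the average, where depolarising and hyperpolarising responses could cancel. That would require a fairly close balance in both windows, so it is a less likely explanation. You can check it in the same data by comparing each cell's absolute difference between traces with that obtained after shuffling trial labels.

I would read the result as a real, well-bounded negative: during singing, these cells show no appreciable membrane potential response to this feedback perturbation within 200 ms. An average effect of a few tenths of a millivolt or less remains possible, as do responses in rare cells or slower effects over hours to days. Insensitive recording is not a persuasive explanation, and I would go ahead as planned.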